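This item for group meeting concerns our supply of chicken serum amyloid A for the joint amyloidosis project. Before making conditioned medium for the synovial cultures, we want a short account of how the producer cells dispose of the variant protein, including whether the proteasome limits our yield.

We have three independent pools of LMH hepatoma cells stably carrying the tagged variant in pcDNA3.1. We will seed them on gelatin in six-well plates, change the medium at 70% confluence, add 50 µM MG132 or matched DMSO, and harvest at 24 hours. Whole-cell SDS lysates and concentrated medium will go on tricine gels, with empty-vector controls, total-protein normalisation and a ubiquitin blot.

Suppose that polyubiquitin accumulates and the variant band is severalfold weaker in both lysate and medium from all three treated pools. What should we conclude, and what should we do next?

If the proteasome were destroying much of our variant, blocking it should leave more protein in the cells, the medium or both. A fall in both tempts us to say that the proteasome is irrelevant, or even helps production. But each band reflects synthesis as well as removal, and 50 µM MG132 for 24 hours is a severe treatment.

Prolonged inhibition ties up ubiquitin, reduces amino acid recycling and triggers stress responses that suppress translation, often followed by cell death. A small secreted protein needs constant replacement, so it would fade quickly while long-lived proteins kept our total-protein normalisation looking sound. An hour or two of inhibition might raise the very band that a day lowers. The polyubiquitin shows that the drug acted, but says nothing about whether the cells were still making our protein.

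Other explanations fit less well. A simple secretion block should increase the lysate signal. Three independent pools make an integration effect unlikely, and matched DMSO covers the solvent. Losses while concentrating medium cannot explain the lysates. Aggregation remains possible for an amyloidogenic protein, although whole-cell SDS lysis should recover much of what a mild detergent would miss. Compensatory autophagy is also possible, but we have no need to invoke it yet. Reduced synthesis in sick cells is our best guess, though these blots cannot prove it.

We should report that this treatment lowers yield and leaves the disposal route unresolved. Next we will run a pulse–chase in the same pools, labelling with radioactive methionine for 15 minutes and immunoprecipitating the tag from cells and medium over three hours. We will cut MG132 to 5 µM, starting 30 minutes before the pulse and keeping the ubiquitin blot. Expressing recovery relative to the initial label separates loss from synthesis. If inhibition preserves more labelled variant and more reaches the medium, the proteasome probably limits our yield, whereas rescue only inside the cells would suggest it clears protein that would not have been secreted anyway.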